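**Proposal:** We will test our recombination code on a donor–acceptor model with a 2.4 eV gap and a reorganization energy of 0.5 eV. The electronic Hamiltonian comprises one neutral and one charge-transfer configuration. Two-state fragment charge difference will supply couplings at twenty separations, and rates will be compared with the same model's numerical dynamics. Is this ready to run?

**Review:** A pairwise formula presupposes that nothing else contributes, and any overlooked contribution distorts its answer. Scoring a rat's satiety from its latest meal alone similarly credits that meal with the effect of earlier food. In real complexes, mixing with nearby local excitations is the probable reason that recombination couplings can be 30- to 100-fold too high despite wide gaps. Results there are mixed and call for case-by-case checks.

Such contamination needs additional states, however, and your Hamiltonian has exactly two. Your benchmark uses that same Hamiltonian, so nothing has been left out of the comparison. The two-state treatment is complete here. Run it as written.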